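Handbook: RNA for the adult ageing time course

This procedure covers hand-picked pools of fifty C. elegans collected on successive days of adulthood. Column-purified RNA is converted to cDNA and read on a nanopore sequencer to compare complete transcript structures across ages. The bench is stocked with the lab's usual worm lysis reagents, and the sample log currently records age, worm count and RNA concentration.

1. Skip detergent and proteinase K incubation, even before shearing. It can degrade RNA without lowering yield, shortening your reads.
2. Put washed, intact worms in 350 µL RLT with 1% beta-mercaptoethanol to inactivate released nucleases.
3. Immediately mill with a 5 mm steel bead to break the cuticle, starting with two 2-minute runs at 20–30 Hz.
4. Spin out debris and column-purify the supernatant.
5. Log electrophoretic integrity too, because concentration hides damage. Evidence across ages is lacking, so pilot each, aiming for an RNA Quality Number of 8 or higher.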